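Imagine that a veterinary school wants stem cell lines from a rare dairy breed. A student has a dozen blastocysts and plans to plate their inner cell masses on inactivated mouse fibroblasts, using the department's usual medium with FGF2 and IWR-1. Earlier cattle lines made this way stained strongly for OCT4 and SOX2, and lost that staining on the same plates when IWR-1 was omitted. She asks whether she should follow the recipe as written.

Staining records like hers come from growing cells for several passages in a particular environment, fixing them, and applying antibodies to two proteins associated with pluripotency. The result reflects everything in the dish, including whatever the supporting cells release. IWR-1 dampens WNT signaling, and we suspect that the fibroblasts supply the WNT, although that remains an inference.

When could those records mislead us? They could if we carried their conclusion into a different environment. Established bovine cells on vitronectin with FGF2 and Activin A can keep both markers for at least four passages without IWR-1, unless we deliberately activate WNT. Not every laboratory finds this, so after such a move you should check your own cells by crossing withdrawal with the agonist CHIR99021.

Now look at her plates. She is using mouse fibroblasts and the usual medium, exactly the conditions in which the requirement was found. She is also deriving new lines, for which the inhibitor should be retained. She should follow the recipe, and she need not spend scarce embryos retesting it.

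First, she plates the inactivated fibroblasts a day ahead so that they can attach. Second, she prepares the department's medium with its full amounts of FGF2 and IWR-1. Third, she places each inner cell mass in its own well, so that every line has a known origin. Fourth, she feeds on schedule and passages the outgrowths onto fresh feeders, keeping IWR-1 present throughout. Were she to drop it, she should expect the markers to disappear within four to five passages.

Fifth, once the lines grow steadily, she stains for OCT4 and SOX2 beside an established line and a control lacking primary antibody. Finally, she checks karyotype and differentiation capacity and freezes early stocks, recording the culture conditions so that the next person knows where her results apply.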